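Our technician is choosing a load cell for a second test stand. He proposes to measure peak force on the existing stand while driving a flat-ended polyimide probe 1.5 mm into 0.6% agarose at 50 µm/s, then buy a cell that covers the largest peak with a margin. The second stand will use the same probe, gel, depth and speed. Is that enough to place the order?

Flat ends cause trouble when someone tries to explain their force. In short agarose insertions they open conical cracks and carry much higher loads than sharp, thin tips with less shaft embedded, so reading the rise as accumulating shaft friction misleads. With results varying from lab to lab, such an explanation needs local crack imaging and a friction check.

This purchase depends only on how large the force is, and the second stand will repeat the conditions of the first. The cell has to bear that load whatever produces it. Staining or lubricating would add nothing to the decision, and substituting a sharp probe could lead him to buy too small a cell.

He should zero the existing sensor, make several insertions into fresh gel and confirm that no trace is clipped. He should then take the highest peak, allow for the holder's weight and add his usual overload margin, checking that the chosen cell still resolves the smallest force of interest. The plan is sound, and he should order on that basis.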